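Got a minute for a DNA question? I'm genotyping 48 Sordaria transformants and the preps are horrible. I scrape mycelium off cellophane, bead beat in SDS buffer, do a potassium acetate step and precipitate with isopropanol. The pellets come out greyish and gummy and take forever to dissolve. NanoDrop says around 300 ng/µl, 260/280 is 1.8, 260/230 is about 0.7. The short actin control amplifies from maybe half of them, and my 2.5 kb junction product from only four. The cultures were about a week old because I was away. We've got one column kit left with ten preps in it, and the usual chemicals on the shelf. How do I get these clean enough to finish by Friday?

That sounds like polysaccharide and pigment from old mycelium inhibiting the PCR. Try dilution first, as you may not need cleaner DNA. Warm the preps to 55 °C, spin hard and take the clear liquid. Test a few at 1:10 and 1:50, using 1 µl per 25 µl reaction with 0.4 mg/ml BSA. Spike a known good template into one, since failure there confirms inhibition.

Also start fresh cultures today, so you have two-day-old mycelium as a fallback.

If dilution fails, use CTAB. Bring each prep to 1.4 M NaCl and 2% CTAB, heat at 65 °C for 15 minutes, and extract twice with chloroform in the hood. Precipitate with 0.6 volumes of room-temperature isopropanol, wash twice with 70% ethanol and dissolve in 50 µl of 10 mM Tris, pH 8, without overdrying. With no CTAB, reprecipitate from 2 M NaCl with two volumes of ethanol, which leaves much of the polysaccharide behind.

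Run a few preps on a gel too, because the NanoDrop is probably overestimating and bead beating may have sheared them. If the DNA is mostly below 3 kb, re-extract from young mycelium with briefer beating.

Save the columns for stubborn, important samples. Only call a transformant junction-negative if a control product of similar length amplifies, as some will really be ectopic integrants.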